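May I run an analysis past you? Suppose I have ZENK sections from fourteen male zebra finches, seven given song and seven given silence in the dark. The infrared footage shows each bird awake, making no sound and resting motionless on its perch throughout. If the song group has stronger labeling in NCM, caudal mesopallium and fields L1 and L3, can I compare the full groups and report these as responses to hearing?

Yes, you can. Song versus silence becomes misleading when playback sets birds hopping, because hopping induces ZENK beside the song nuclei and those areas then pass for auditory. Your footage shows both groups equally awake, silent and still, so there is no difference in movement to account for the labeling. The regions you name are also established auditory areas. You have no reason to drop birds or add another control group. Compare all seven listeners with all seven controls, describe their behavior in your methods, and report the increases as auditory responses.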